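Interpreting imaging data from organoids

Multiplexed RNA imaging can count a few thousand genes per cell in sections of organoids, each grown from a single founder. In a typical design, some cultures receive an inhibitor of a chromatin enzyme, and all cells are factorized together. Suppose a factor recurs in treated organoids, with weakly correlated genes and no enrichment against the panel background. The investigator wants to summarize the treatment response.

Whatever instrument supplies the counts, NMF can merge sporadic expression of many different genes into a single factor. Deleting that factor would understate heterogeneity, and painting it on the image as a cell type would imply false uniformity.

Begin with the top 5% of cells having nonzero usage, and find their median pairwise correlation across the 20 leading genes. Then treat each organoid with at least 20 measured cells as a clone. Calculate the median distance of its cells from their centroid in 30 expression principal components, and rank-correlate this dispersion with median usage.

Generate reference factors by permuting each gene across cells and refitting at the same rank 30 times. A variability axis should show lower cell similarity than these references and track observed dispersion more closely. The association should persist among treated organoids and after matching transcript totals. A factor that follows segmentation quality is technical.

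This interpretation has little direct support beyond sequenced pancreatic cancer lines, so seek a separate measurement, such as single-cell ATAC entropy in split cultures. In another donor, look for the same behavior even if the genes change.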